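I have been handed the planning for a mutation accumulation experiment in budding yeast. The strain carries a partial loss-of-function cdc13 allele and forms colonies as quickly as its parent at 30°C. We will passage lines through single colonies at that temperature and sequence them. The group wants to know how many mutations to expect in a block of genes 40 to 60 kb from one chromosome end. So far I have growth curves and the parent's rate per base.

I should budget for roughly four times the parental rate in that block, and calibrate before we start passaging. Multiplying the parental rate by bases and generations would assume that healthy colonies mean resection stays near the telomere. But colony growth reflects the typical cell. A minority can expose over 70 kb of hypermutable single-stranded DNA, recover, and found the next passage. Sequencing will pick up their mutations just as selection would.

The increase is about 1 + p(h − 1), with p the share of surviving divisions exposing the block and h its relative mutability while exposed. Even p = 0.01 gives fourfold if h = 300. I expect the excess to fade out by about 90 kb, so a genome-wide average would bury it.

Those distances rest on one allele and one arm, so here is how I will check ours.

1. I will look for Ddc1 foci at 30°C.
2. I will delete native CAN1 and insert it near 30, 50, 70 and 110 kb in both backgrounds.
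3. I will keep stocks at 23°C, grow at least twelve cultures per strain at 30°C, and select on canavanine at 23°C. Effects of twofold or less will need more cultures.
4. From mutant frequency f and final cell number N, I will solve μ = f/ln(Nμ) and compare median rates with 95% confidence intervals.
5. Beyond the last essential gene, I will link ADE2 to the reporter. On low adenine, white resistant colonies indicate mutation and red ones indicate arm loss.
6. I will test whether deleting REV3 removes the excess, and whether about 45 J/m² of ultraviolet light gives linked-reporter double mutants specifically in the cdc13 strain, altered at pyrimidines of the unresected strand.

I also need to scan the arm for inverted repeats, which could fold back and cause rearrangements. When the sequences arrive, I will bin mutations by distance from the telomere.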